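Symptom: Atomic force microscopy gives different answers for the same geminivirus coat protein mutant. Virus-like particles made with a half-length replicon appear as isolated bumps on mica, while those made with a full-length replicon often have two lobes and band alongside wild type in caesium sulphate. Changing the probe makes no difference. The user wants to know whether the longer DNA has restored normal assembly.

Possible cause: With full-length DNA, an interface-defective protein can form plentiful "doubles", two neighbouring isometric shells with normal buoyant density. The probe broadens outlines and can hide the difference between touching and fused shells.

Remedy: Image mutant and identically prepared wild type by negative-stain electron microscopy, and score them blind. Count a pair as geminate only when a straight junction crosses its whole width. Two rounded outlines indicate a double. Compare geminates as a fraction of all classified particles, and make no claim of rescue from two lobes alone.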